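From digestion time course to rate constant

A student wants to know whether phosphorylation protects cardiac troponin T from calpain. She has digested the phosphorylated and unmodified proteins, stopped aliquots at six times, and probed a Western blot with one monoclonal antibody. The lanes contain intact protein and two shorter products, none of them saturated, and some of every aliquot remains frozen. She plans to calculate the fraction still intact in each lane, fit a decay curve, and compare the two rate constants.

The fit needs fractions of molecules, and so far she has fractions of signal. An antibody can respond very differently to a protein and its fragments, even when all are denatured and contain the whole epitope. Underdetected products make digestion look slow, while overdetected products make it look fast. Neither linear imaging nor a loading control removes this error, so the blot must first be compared with a measurement that uses no antibody.

1. Choose reference aliquots rich in each product. If necessary, make more with tenfold steps of calpain from 0.01 to 10 U/ml.

2. Run dilutions on paired gels, staining one with Coomassie and blotting the other. This is the decisive comparison. An epitope-bearing product that stains clearly but blots faintly is being undercounted.

3. Identify the bands by mass spectrometry, comparing peptide coverage with that of intact protein. Calculate each mass, M, from sequence, because migration can mislead. An uncertain cleavage site can be tested by deleting about six residues around it.

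4. Within both linear ranges, calculate relative moles as n = C/M and response as r = W/n. Here C and W are the stain and blot intensities for the same load. Treat the two substrates separately.

5. Confirm the factors and each product's detection limit under the assay's blotting conditions. For assays in lysate, spike the digest into lysate that is already denatured.

6. Convert each experimental intensity I using percentage = 100 × (I/r)/Σ(I/r), and check that this recovers the stained composition of a separate digest. Factors that agree within error need no correction. A barely visible product needs another antibody or targeted mass spectrometry.

7. Fit the corrected intact fraction to exp(−kt), provided the decay is first order, and compare the values of k.

The fractions are approximate, since dye binding varies, and cover only the forms tracked. Evidence for the bias is qualitative and limited to one protein, so her paired gels must establish its size here.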